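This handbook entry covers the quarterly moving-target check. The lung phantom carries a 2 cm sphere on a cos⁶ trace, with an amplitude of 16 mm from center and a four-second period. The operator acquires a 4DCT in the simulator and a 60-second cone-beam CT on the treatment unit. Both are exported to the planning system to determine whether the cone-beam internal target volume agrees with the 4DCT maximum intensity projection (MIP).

Cone-beam images combine projections gathered around the phantom. In six-second scans, large exhale-weighted motion leaves inhale visible from few angles, collapsing the contour to nearly the static size. This acquisition spans fifteen breaths, so the ordinary comparison applies.

1. Register on the stationary body, so that target motion cannot bias alignment.
2. Threshold at −600 HU and remove artifacts in a fixed lung window, to keep operators consistent.
3. Compare directly with the MIP, because the whole path is well sampled. Expect about 14 cc, with agreement within roughly 1 cc.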